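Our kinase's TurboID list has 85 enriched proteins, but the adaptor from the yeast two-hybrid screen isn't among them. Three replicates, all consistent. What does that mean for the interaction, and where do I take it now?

The interaction could still be real. TurboID misses partners that are scarce, lack accessible lysines or sit away from the ligase. Binding may also need a stimulus, or occur only in yeast.

First search the unfiltered data, and check that your cells express the adaptor. Then blot for it in the streptavidin pulldown, which can catch what mass spec missed.

Test the pair directly by co-IP, with and without pathway stimulation, including a kinase-dead version, which can hold substrates longer. If that is negative, try NanoBRET for transient binding or put TurboID on the adaptor. Strong, specific labeling of the kinase supports proximity, and if the adaptor also barely labels itself, it probably just accepts biotin poorly. Two negative directions remain inconclusive. A mutation that abolishes both the two-hybrid and cellular signals would be convincing. If these all fail while positive controls work, move on to your 85.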